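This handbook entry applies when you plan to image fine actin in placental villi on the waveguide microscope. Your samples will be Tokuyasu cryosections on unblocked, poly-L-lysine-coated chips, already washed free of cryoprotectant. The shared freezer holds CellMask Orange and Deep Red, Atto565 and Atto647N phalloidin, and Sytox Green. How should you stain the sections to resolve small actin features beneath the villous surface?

Most people would apply CellMask for orientation and then phalloidin. That pairing can, for unknown reasons, produce bright surface spots resembling actin puncta, with either phalloidin conjugate.

1. Omit CellMask, because phalloidin alone does not give these spots.
2. Apply Phalloidin-Atto565 at 1:100 in PBS for 15 minutes to label actin.
3. Wash twice for 5 minutes in PBS to remove unbound stain.
4. Apply Sytox Green at 1:500 for 10 minutes for orientation, and repeat the washes.

Reserve co-staining for large anatomy, with single-stain controls and a look at the bare chip.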